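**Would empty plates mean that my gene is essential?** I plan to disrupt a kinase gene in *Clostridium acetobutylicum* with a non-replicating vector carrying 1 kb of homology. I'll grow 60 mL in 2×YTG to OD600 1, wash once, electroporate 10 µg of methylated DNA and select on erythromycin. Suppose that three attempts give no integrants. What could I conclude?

**Best answer:** Very little. You'd be interpreting the absence of a rare event, using cells collected fairly late in growth. Readiness to take up DNA can depend on culture age, and when uptake is poor, rare events vanish whatever their biology. Even good cells give only 10–20 integrants, so yours could make a dispensable kinase look essential.

Harvesting at OD600 0.2–0.25, with two washes and longer recovery, can raise yield a thousandfold or more, possibly because younger cells admit DNA more readily. Grow 320 mL to that density, wash twice in cold anaerobic sucrose-phosphate buffer, resuspend in 1.6 mL and add DMSO to 10%. Recover for at least four hours after pulsing. Other labs' results are mixed, so check the batch with a replicating plasmid, aiming for around 10⁶ transformants/µg, and disrupt a known dispensable gene alongside.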